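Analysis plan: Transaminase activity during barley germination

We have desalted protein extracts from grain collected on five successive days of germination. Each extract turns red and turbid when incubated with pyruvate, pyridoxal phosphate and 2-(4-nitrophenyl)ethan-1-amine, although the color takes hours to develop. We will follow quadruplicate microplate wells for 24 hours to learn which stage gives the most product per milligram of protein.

Suspended red precipitate gives only semi-quantitative readings, so we will collect it as a transparent layer on clear adhesive film. Sealed plates will be shaken film side down, with liquid against the adhesive, and turned upright only for readings through the film at 440 nm. We will neither resuspend the solid nor renew the seal, which holds all the signal collected so far.

Identically handled, fully reacted pyruvate standards of 0.1–1.0 mM will provide the calibration line. Within that range, product equals (blank-corrected absorbance − intercept) / slope, which we will normalize to protein.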